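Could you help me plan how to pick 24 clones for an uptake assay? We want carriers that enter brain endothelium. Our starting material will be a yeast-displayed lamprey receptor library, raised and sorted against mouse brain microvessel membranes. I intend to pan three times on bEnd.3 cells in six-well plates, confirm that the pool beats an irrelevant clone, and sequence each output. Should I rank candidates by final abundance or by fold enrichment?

Change the panning first, because either ranking could fill your 24 places with matrix binders. A pool like yours can initially give roughly three times the recovery on decellularized matrix that it gives on bEnd.3 cells, when the dextran sulfate-treated matrix comes first. An irrelevant clone on cells won't expose that preference, and read counts won't say what a clone was holding. Matrix carried into the membrane preparation could be responsible, but that idea is untested.

Subtract on bEnd.3 matrix in all three rounds, beginning with round one.

To prepare it, take cells at about 90% confluence and grow them for another 4–6 days with 5% dextran sulfate of about 500 kDa. Remove the cells by a nonenzymatic method and make sure matrix is left. Have normally grown, confluent wells ready for the same day.

Do the panning at 4°C. Block both plates with 1% BSA in PBS for 30 minutes. Add about 0.85 × 10⁶ induced yeast per cm² to the matrix, which is around eight million per well, and rock for two hours. Gather the unbound yeast with two washes and put them on the cells at once. Rock for another two hours, wash three times, and recover the cell-bound yeast for regrowth and sequencing.

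In every round, count what you apply to each surface and what you recover from it, then compare the two fractions. The balance can exceed ten to one in favor of cells by round three. This schedule hasn't been tested against late, collagen-only or no subtraction, so its own share of that gain is unknown.

Once recovery favors cells, use both of your rankings to choose distinct clones that are well represented and rising. Test them individually on cells and matrix, and send the best 24 cell-preferring clones to the uptake assay.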